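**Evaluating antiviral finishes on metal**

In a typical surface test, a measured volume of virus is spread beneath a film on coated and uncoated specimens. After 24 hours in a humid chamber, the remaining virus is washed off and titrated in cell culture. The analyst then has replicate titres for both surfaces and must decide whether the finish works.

Equal titres cannot establish that a finish is inactive, because the metal may also act. Stainless-steel filter can reduce recoverable coronavirus OC43 more than ten-thousandfold over this wet exposure, although evidence is limited and other viruses may be barely affected. Therefore, incubate and recover three inoculated sterile plastic dishes exactly like the specimens. Their mean log titre minus that of bare metal measures substrate activity beyond natural decay. Where this is large, retest by drying uncovered inocula for about three hours. Once bare metal stays near plastic, the uncoated-minus-coated difference can be credited to the finish.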